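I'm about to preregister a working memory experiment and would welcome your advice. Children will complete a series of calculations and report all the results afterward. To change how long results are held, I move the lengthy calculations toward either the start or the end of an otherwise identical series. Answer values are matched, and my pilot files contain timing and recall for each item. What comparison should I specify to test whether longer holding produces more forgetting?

The usual first choice is to compare the two orders at each position. Unfortunately, that also changes which calculation produced the result. When lengthy calculations come last, early results wait longer but come from short calculations. Children recall those better than multi-step results, although a result's own calculation is no part of its holding time. Matched values leave this advantage intact, so real forgetting could vanish or appear reversed.

Register a design that crosses each item's length with the lengths after it, and include series with different numbers of lengthy items. Counterbalance orders over sessions, and accept faithful recall of a miscalculated result.

Make your main test a logistic model containing child intercepts, session, position as a factor, an indicator for the item's own length and a count of lengthy items still to come. Report the last two effects separately, as the own-calculation cost and forgetting. The size of that cost is not well established, so avoid assuming a value. Examine positions and sessions individually before combining them, and make no claim of pure decay, since later work also interferes.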